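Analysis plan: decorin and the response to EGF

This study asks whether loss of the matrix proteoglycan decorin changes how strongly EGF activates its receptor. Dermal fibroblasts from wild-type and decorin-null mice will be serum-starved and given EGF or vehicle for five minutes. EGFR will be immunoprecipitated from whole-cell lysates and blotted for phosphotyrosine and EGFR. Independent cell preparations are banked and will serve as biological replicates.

Phosphorylation will be reported both overall and per surface receptor. Matrix loss can change the pool accessible to ligand even when total receptor is constant, so phospho/total alone could conceal altered activation.

Each replicate will include parallel dishes, left unstimulated to avoid EGF-driven internalization. These will be labeled intact with membrane-impermeable biotin, quenched, lysed and captured on streptavidin.

Three quantities will be expressed relative to wild type within each experiment:

- R is phosphotyrosine over precipitated EGFR, minus the vehicle value.
- S is captured EGFR over captured transferrin receptor.
- T is EGFR in the input lysate.

Activation per surface receptor, R × T/S, will be calculated before averaging replicates and presented alongside R and S. A valid run requires a blank no-biotin control, no captured cytosolic protein, and stable transferrin receptor across genotypes.

Any difference will be tested by re-expressing decorin. ERK phosphorylation will be measured separately, because the index need not predict output and cannot prove direct regulation. Support for this correction comes from a different receptor in culture, so no direction of surface change is assumed.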